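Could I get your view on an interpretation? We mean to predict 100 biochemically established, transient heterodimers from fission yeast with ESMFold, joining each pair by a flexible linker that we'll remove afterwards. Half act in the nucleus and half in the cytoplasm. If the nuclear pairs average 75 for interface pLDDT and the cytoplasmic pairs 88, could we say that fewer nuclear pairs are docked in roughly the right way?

You would be comparing two groups by how sure a tool is, then making a claim about how often it is right. Sureness can fall both when answers become wrong and when they merely become less exact. A gap between groups doesn't reveal which has happened.

Your nuclear set might contain just as many near-native poses, with more of medium accuracy, and you would then report a docking deficit that doesn't exist.

This ambiguity can arise with monomer-trained AlphaFold2. Its interface pLDDT recognises high-accuracy models well, but barely beats pTM when medium ones count too. Interface energy can do better, probably because wrongly docked chains are often only just touching. That finding hasn't held uniformly in other labs, and ESMFold is a different network, so take it as a reason to check.

Predict some solved complexes resembling each group, and see whether the wrong models have sparse contacts. With linkers removed, run Rosetta FastRelax, constraining backbone and side chains throughout without ramping. Calculate cross-interface energy using InterfaceAnalyzer and REF15, and test it against interface pLDDT for separating medium-or-better poses from incorrect ones. Fit your own cutoff for the better score, then compare the fractions of nuclear and cytoplasmic pairs that pass.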